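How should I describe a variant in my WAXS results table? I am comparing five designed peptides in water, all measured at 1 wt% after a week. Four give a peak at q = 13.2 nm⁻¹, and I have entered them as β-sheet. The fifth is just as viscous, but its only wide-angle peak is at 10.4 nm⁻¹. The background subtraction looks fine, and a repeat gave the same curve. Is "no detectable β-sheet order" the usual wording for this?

Avoid that wording, because readers will take it to mean that the sheets are gone, and your measurement cannot establish that. A reflection arises from the entire lattice. With oblique packing, strands may sit at their normal separation without giving a peak at that distance. Here is how to fill in the row.

1. Convert the positions with d = 2π/q. Your four similar peptides give 4.76 Å, and the fifth gives 6.0 Å. This shows different packing. The longer spacing may be lamination, meaning the stacking of sheets, and being smaller than the textbook 8–12 Å does not disqualify it.

2. Let infrared spectroscopy decide the secondary structure. This is the most important measurement. Remove trifluoroacetate, which absorbs in the amide I region, and prepare the peptide in D₂O. Use 1 wt%, the same acidity and counterion, and the same week of aging, because assemblies can rearrange over days. A strong, narrow band close to 1620 cm⁻¹ indicates β-sheets. Some disordered signal near 1650 cm⁻¹ can accompany it.

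3. Check for fibrils with cryo-electron microscopy and small-angle scattering. A peptide that has really failed to assemble should have no sheet band, no fibrils and very little scattering.

4. Fit the small-angle data to an elliptical cylinder and calculate πab from the semiaxes a and b. An area larger than those of the other four would support altered packing, as would bundles, phase separation or a sharp peak at a spacing of a couple of nanometers.

5. Word the entry to fit the evidence. With the band and fibrils, use "differently packed β-sheets, tentative lamination peak." With WAXS only, use "different packing, possibly sheet stacking, β-sheets not excluded." If the band is absent, consider other conformations, since 6 Å alone proves no β-structure.

Fibrils without the strand reflection are well supported, though in few peptide families. The oblique lattice and stacking assignment are inferences by analogy, which you could test by diffraction from aligned fibrils.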